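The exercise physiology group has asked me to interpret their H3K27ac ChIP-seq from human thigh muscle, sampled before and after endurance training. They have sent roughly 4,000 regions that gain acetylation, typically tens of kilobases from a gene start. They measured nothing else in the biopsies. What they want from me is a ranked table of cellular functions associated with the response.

These look like enhancers, so the adjacent gene won't always be the target. I can borrow public enhancer-gene links pooled across cell types, without padding the intervals, which usually does harm. Many regions will match nothing, and keeping them is my main job: gaps in a catalog would otherwise erase real signal. Linked distal regions get their recorded targets. Unlinked ones, and anything within 5 kb of a start site, get the closest gene. Poly-Enrich can then account for each gene's assigned length. I'll present functions and treat single targets as tentative.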